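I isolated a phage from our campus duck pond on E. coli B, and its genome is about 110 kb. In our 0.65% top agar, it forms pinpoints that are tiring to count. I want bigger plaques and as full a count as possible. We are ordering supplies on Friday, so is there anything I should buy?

Most people would order agarose, expecting the purer material to perform better. Yet in soft overlays of equal percentage, it can yield plaques only half as broad as agar does, or smaller, and fewer of them. Use your existing agar at 0.3% instead, because 0.65% may be hiding half or more of your titer. Phages vary, so run identical dilutions at 0.2%, 0.3% and 0.5%, changing nothing else. If dropping to 0.2% brings no further rise in the count, you have reached the plateau and can stay with 0.3%.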